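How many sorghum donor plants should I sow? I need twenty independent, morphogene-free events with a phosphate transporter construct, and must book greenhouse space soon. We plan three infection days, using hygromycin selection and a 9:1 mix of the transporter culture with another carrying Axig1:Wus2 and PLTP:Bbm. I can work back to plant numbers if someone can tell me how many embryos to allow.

Best answer: Any such estimate assumes a success rate, and yours rests on a component doing its job from outside the target cell. Expression that is adequate for a cell's own use needn't be adequate for the tissue around it. If it falls short, the rate may be near zero, and scaling up buys very little.

In your mix, transporter-only cells have to be pushed into forming embryos by WUS made nearby. Axig1 gives weak expression, which serves when the regenerating cell carries Wus2 itself. In a separate culture it can give nothing, with promoter strength the likely, though unproven, reason. You could use up all three harvests before the lack of shoots became obvious.

So settle the vector before the booking. For Wus2 to work on neighbouring cells, put it under a strong promoter: get a plasmid with PLTP driving both Wus2 and Bbm. With that, start from 10–12 independent, morphogene-free events per 100 embryos. Twenty events at 10% takes 200 embryos, and a twofold margin makes 400, or about 135 per infection day, plus single-culture controls. Your construct or genotype may give less, so keep a later sowing in reserve and revise the figure from your first batch, counting independent events rather than plants.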